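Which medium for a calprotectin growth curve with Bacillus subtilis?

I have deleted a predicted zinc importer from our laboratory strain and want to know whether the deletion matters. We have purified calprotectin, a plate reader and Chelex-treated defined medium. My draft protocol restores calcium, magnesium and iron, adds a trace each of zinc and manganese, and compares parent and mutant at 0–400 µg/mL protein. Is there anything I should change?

Best answer: Yes. Run the whole dose series with 25 µM MnCl₂ final and no added zinc. Calprotectin captures both metals, so your draft would starve the parent of manganese, which its zinc importer cannot fix. Both strains could then fail together and look identical. Your top dose binds about 17 µM manganese, so 25 µM leaves a surplus while the cells compete for residual zinc. An uptake mutant should fall behind and recover with 25 µM zinc. Results are mixed between labs, so first check manganese tolerance and useful doses in your strains.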